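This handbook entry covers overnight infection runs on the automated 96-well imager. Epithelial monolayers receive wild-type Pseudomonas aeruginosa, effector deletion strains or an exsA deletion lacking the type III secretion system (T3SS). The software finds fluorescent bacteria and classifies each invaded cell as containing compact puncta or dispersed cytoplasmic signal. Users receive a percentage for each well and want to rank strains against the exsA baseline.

Most users would first put inducible GFP in everything and dispense arabinose across the plate. That can suppress secretion and spread, pulling secreting strains toward the vacuolar baseline.

1. Label every secretion-competent strain, including effectorless ones, with T3SS-promoter GFP instead. This matters most, because it removes the need for induction.
2. Reserve inducible GFP for ΔexsA, which cannot activate the reporter.
3. Pilot wild type under both labels and compare spread, because the supporting evidence covers a single construct and background.
4. Infect at a multiplicity of 10. Exchange into 200 µg/mL amikacin with propidium iodide at 3 hours to kill external bacteria and flag dead cells.
5. At 3.5 to 3.75 hours, dispense 20 µL of 10% L-arabinose into 180 µL in ΔexsA wells only, so that survivors light up.
6. Acquire hourly from 4 to 20 hours. Classify invaded, dye-negative cells by pattern, since brightness is not comparable between promoters.
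7. Mark reporter results as describing T3SS-expressing bacteria, because silent vacuolar bacteria escape detection.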